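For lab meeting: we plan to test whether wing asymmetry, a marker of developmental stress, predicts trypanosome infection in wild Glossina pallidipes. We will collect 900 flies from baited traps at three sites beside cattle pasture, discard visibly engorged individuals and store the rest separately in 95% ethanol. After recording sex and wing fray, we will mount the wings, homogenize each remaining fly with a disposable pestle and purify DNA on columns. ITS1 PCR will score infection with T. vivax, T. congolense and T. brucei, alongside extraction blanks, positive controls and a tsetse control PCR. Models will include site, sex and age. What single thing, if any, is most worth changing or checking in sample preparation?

The preparation must make a positive PCR mean that the fly was infected. Ethanol preserves DNA well, and although it makes specimens brittle, it should affect left and right wings alike. Separate storage, disposable pestles and blanks address carryover. Homogenization releases inhibitors such as eye pigments and haem, but columns remove most of these, and the tsetse PCR will reveal serious failures.

Homogenizing the whole body also puts the gut contents into the extract. Discarding engorged flies removes only the most recent feeders. Baited traps mainly catch hungry flies, which typically fed a few days earlier and can still contain meal residues. Beside pasture, many meals will have come from cattle, which can carry all three target species. Most ingested trypanosomes fail to establish, yet their DNA can remain detectable for days, especially with a multicopy target such as ITS1. A fly that merely drank infected blood could therefore score positive while every control behaves perfectly.

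Because established infections are usually uncommon, such flies could make up a large share of the positives. This would dilute a true association with susceptibility, or create one if developmentally stressed flies feed differently. Adjusting for site, sex and age cannot separate the two kinds of positive, and neither can a sample of 900.

Most residue lies in the abdomen, whereas T. vivax develops in the mouthparts, T. congolense matures there, and T. brucei matures in salivary glands that run forward through the thorax. Excluding the abdomen sacrifices midgut-only infections and some sensitivity for T. brucei, but makes the remaining positives much stronger evidence of establishment.

Mistaking blood-meal DNA for infection is thus a serious enough risk to change the preparation. Remove each abdomen with a clean blade before homogenizing, and score infection from the head, proboscis and thorax.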